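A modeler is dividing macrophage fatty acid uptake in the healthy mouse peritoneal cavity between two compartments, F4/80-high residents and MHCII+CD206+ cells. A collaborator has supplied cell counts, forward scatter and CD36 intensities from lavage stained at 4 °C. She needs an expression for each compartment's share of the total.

Total uptake is cell number N times mean per-cell uptake u, so compartment 1's share is N₁u₁/(N₁u₁ + N₂u₂).

Substituting CD36 for u assumes that both subsets share one proportionality constant. They do not: MHCII+CD206+ cells are smaller and stain lower, yet import more, matching their higher CPT1A, mitochondrial potential and Cd36/Pparg transcripts. Their gain of surface CD36 on warming may explain this. The substitution therefore understates their share.

Instead, estimate u within each mouse as mean background-subtracted fluorescence after 20 minutes with 5 µM BODIPY C16 at 37 °C.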